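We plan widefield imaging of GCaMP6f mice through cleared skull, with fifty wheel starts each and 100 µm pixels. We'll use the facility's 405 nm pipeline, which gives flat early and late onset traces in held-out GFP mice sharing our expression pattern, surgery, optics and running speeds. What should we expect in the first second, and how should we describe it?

Reading fluorescence through tissue that changes along with the event invites confusion between the tissue and the target. In crosslinking gels, for instance, the matrix's own glow drops when the reagents go in, hiding part of the rise being measured.

Your equivalent would be absorption by blood. Through cleared skull, running can yield a quick increase, possibly from vessel constriction, and then a slow decrease, with no calcium indicator involved. To mislead you, that pattern has to survive correction, as it can with an untested 405 nm method. Yours already flattens matched GFP traces in both windows, which is the test that matters.

Expect a broad rise, since running does activate much of cortex. Use the pipeline unchanged, average onset-aligned ΔF/F by region, estimate uncertainty across mice, and describe the result as calcium activity.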